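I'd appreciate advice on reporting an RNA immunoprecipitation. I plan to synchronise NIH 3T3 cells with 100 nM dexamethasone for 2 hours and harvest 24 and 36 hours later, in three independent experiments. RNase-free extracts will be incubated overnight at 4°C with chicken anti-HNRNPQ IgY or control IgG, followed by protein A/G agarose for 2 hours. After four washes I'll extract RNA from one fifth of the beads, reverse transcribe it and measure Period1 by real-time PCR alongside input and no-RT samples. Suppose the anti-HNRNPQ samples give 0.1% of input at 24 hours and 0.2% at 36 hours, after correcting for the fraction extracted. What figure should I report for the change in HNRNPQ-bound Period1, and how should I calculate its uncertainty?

Before doing the arithmetic, consider what holds your antibody on the beads. Proteins A and G bind the Fc region of many mammalian IgGs, but neither binds chicken IgY appreciably. With no bridging antibody, the IgY can bind HNRNPQ perfectly well overnight, yet those complexes will stay in the supernatant and be discarded. This removes essentially all of the intended capture.

You could still detect Period1, because RNA and ribonucleoproteins stick to agarose and tubes, and aggregates formed overnight settle with the beads. Recoveries of 0.1–0.2% are plausible for that background, even after four washes. A twofold difference could come from extract composition or washing, and since Period1 abundance oscillates, even a constant carryover would change when divided by input. The no-RT samples cannot reveal this, because the background is real RNA. Nor is the IgG a matched control: if mammalian, it will coat the beads while the IgY does not, so a difference between them would not establish specific binding.

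You should therefore report no figure for the change in HNRNPQ-bound Period1 from this protocol. The apparent twofold rise would most likely be a change in background, and error bars would only describe its repeatability. Use anti-IgY beads, a rabbit anti-chicken bridging antibody or covalently coupled IgY, with non-immune IgY as the control. Confirm by western blot that HNRNPQ is recovered comparably at both times, and check that Period1 is clearly enriched over the control.

Once that works, calculate ΔCt as the IP Ct minus the input Ct, correcting for both fractions used. For each experiment, subtract the 36-hour ΔCt from the 24-hour ΔCt to get a log2 ratio. Take the mean of the three ratios ± 4.30 × SD/√3, then raise 2 to those values to obtain the fold change in the fraction bound and its 95% confidence interval.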